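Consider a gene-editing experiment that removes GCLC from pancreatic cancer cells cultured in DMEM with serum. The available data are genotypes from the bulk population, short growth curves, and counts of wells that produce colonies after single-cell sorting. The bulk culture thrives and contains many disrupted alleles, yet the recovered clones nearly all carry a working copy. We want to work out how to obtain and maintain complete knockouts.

A null clone is counted only if its founder survives isolation and its descendants keep dividing for about two weeks. Each requirement constrains the method.

First, wild-type cells partly sustain knockouts in a mixture. Sorting removes that help, so support must be present from that moment.

Second, the support must address the actual cause of death. GPX4 uses glutathione, which suggests ferroptosis, but it apparently keeps working in these cells and they die predominantly by apoptosis. Ferroptosis protection therefore falls short. Direct replacement with glutathione ethyl ester sounds logical, but it cannot be trusted to raise intracellular levels.

Third, support must last. Plain glutathione permits around four days of growth but virtually no colonies, unless β-mercaptoethanol accompanies it. The resulting recipe, which is empirical, is 3 mM freshly dissolved reduced glutathione (0.92 mg/mL) plus 100 µM β-mercaptoethanol (1:550 from 55 mM), maintained permanently.

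Finally, rescued nulls remain slow, so retain small colonies and establish their status by sequencing and immunoblotting.

Not every lab finds the same behaviour. Check yours by seeding 1,000–3,000 knockouts per 60 mm dish and comparing this medium with alternatives at days 10 and 17.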